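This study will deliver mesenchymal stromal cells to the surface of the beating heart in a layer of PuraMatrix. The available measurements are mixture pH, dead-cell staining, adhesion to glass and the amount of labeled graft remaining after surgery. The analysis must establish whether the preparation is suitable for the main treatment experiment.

Candidates will contain unneutralized peptide at 0.8–1.0% final concentration, made by mixing peptide in sucrose equally with cells in Hanks' balanced salt solution just before application. A pH of 4–5 will be accepted because these cells tolerate it for an hour.

We will exclude NaOH pretreatment, which creates aggregates and increases death. Sonicating those aggregates rescues viability but yields a coat that adheres to glass and disappears from hearts within an hour. Acceptance therefore requires both viability comparable to saline at 10 and 60 minutes and retention on the heart after one closed-chest hour.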